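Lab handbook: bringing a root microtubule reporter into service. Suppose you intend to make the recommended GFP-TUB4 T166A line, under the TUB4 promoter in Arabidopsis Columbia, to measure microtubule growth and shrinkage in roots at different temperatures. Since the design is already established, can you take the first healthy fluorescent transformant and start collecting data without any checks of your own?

You can count on this design for strong root labelling, which the wild-type fusion lacks: that version labels shoots but stays cytosolic in roots. Rates need your own validation, because bright filaments in a healthy-looking plant do not establish normal dynamics. Steps 4 and 5 matter most for your purpose.

1. Verify the coding region. It should be full-length TUB4 with alanine at position 166. The aspartate version, T166D, brings no improvement in labelling.

2. Verify the vector and host. Use N-terminal GFP in pGWB6, with the 1535 bp upstream of the TUB4 start codon in place of 35S, which can reduce seedling growth and survival when it drives GFP-TUB4. Use Columbia with its endogenous tubulins intact. The fix is established for this arrangement, and another tag, isotype or species needs testing afresh.

3. Inspect the root cells you will measure, next to the wild-type fusion. A shoot screen cannot vouch for roots. Expect strong filaments, and do not reject a line just for some background. If filaments are absent, stain sibling roots with anti-tubulin antibody. Diffuse GFP despite intact arrays indicates poor incorporation, while scant GFP indicates an expression problem.

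4. Grow the line beside untransformed Columbia at your experimental temperatures, and compare root elongation and twisting. Plants with this construct have no obvious growth or shape defects, so the purpose is to catch effects too small to notice on a plate.

5. Measure growth and shrinkage with an independent microtubule marker, matching the cell type, temperature and frame interval. Your reporter is an altered subunit of the very polymer you are timing, so its rates need an outside reference.

File these comparisons with the seed stock record. Begin the temperature series with a line that shows clear root filaments, grows like the control and agrees with the second marker.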